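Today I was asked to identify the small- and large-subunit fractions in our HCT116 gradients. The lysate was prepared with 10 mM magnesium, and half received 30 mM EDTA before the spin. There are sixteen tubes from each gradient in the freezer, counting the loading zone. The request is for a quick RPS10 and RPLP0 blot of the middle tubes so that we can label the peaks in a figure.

I should assign the peaks from 18S and 28S rRNA, then blot all sixteen tubes from each gradient beside input. This much EDTA appears to remove essentially all RPS10 from the small subunit, leaving it near the top. A blot of the middle tubes could be blank even where small subunits are plentiful. RPLP0 also comes off in part, so some of its signal will lie away from 28S.

I will split each fraction for RNA and protein and match the RNA to that gradient's absorbance trace. I cannot borrow positions from the untreated run, because the loosened subunits sediment more slowly.

Next I will confirm that the treated polysomes and 80S peak have collapsed and that the rRNA is intact. Full-length RPS10 at the top would then indicate release rather than breakdown.

The evidence for complete loss is qualitative and narrow, so my own blots must settle it for HCT116. If the figure needs a small-subunit protein marker, I will use one only after seeing it follow 18S in our treated sample.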